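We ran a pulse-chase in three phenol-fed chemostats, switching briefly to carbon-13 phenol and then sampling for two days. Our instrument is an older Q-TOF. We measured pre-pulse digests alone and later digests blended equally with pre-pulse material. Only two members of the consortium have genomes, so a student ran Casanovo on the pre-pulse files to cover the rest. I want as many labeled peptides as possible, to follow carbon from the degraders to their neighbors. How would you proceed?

Cut the pooled predictions down to those scoring above 0.99 before any search sees them. Although you want coverage, a generous list brings in faulty sequences that share a true peptide's mass. Because they were built to explain your peaks, they can displace that peptide and survive decoy control. Throwing them out later recovers nothing, whereas keeping them out can raise your total of correct labeled peptides.

Search the remaining sequences intact at a 1% false discovery rate, then calculate incorporation in MetaProSIP.

Treat 0.99 as provisional, since it has had little testing and noisier spectra may shift the optimum. Build databases at 0.90, 0.95 and 0.995 as well, and give each its own complete search. Simply subsetting the loosest result would show every loss and hide every gain. Examine the reassigned spectra, and adopt the database producing the most labeled peptides that turn up in two or more samples and match references from believable consortium members. Use that one database throughout the chase, following only taxa with three replicated peptides.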